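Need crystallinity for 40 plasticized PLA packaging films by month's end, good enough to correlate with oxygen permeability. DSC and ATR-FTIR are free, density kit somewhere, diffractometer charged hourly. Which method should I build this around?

Build it around first-heat DSC. Run 5 to 8 mg from 0 to 200 °C at 10 °C/min under nitrogen. Subtract all crystallization exotherms from the melting enthalpy, then divide by 93 J/g and the PLA weight fraction. Duplicates should take about two weeks. Sample beside the permeability test area at the same age, since plasticized PLA changes in storage.

Pay for diffraction on five or six films spanning the range, because DSC is weakest when large exotherms nearly cancel the melting peak. If they disagree badly, use diffraction throughout. Check those patterns for crystal form too: alpha prime has a lower melting enthalpy than alpha, and DSC alone can misidentify the form, at least with PEG as plasticizer.

ATR sees only the surface, and plasticizer content confounds density, so I'd skip both. Record the glass transition too, and compare films at equal plasticizer content, since plasticizer can affect permeability as much as crystallinity does.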